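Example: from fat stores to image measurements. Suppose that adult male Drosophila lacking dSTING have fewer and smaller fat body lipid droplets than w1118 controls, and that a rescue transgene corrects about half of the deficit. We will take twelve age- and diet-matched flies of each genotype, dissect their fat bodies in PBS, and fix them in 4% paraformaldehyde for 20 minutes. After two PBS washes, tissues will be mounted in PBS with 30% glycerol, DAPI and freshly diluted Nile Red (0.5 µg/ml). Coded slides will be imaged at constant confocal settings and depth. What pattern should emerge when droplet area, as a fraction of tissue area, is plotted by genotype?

Fewer and smaller droplets cover less of an optical section, so the obvious expectation is that the droplet area fraction will be highest in w1118, lowest in the dSTING mutants and intermediate in the rescued flies.

Could the dye produce or hide that pattern? Nile Red also labels membranes, and staining can vary across a piece of tissue. To change the ranking, however, it would have to miss whole droplets, or make other structures pass for droplets, much more often in one genotype than in another. That is unlikely here. Nile Red partitions strongly into neutral lipid, and fat body droplets appear as bright, round bodies, typically micrometres across, that are easy to distinguish from faint membrane signal. The tissue is thin, the dye is fresh and remains in the mountant, and every genotype is processed alike and imaged at the same depth and settings. The measurement is also an area, so a somewhat dimmer droplet still contributes nearly the same outline. Uneven staining should add some scatter without reordering the groups, and coding the slides prevents biased choice of fields.

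To make the plot, apply one segmentation rule to all images, divide droplet area by tissue area, and average the fields from each fly, giving twelve points per genotype. As a purely illustrative example, if controls average 0.40 and mutants 0.20, rescued flies should average about 0.30. Individual flies will vary, so the rescue group may overlap both of its neighbours.

The expected pattern holds: controls are highest, mutants are lowest, and rescued flies sit roughly halfway between, reflecting partial restoration of stored lipid.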